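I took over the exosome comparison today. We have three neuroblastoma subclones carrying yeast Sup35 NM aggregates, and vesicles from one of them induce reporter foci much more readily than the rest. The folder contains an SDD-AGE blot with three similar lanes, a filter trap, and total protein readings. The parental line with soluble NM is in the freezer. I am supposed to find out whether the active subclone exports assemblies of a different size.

What can these blots actually tell me? The agarose gel shows SDS-resistant polymers, and the filter mostly catches big aggregates. A large difference in dimers or trimers could escape both. I need to fix the contacts between subunits before detergent touches the samples.

I'll thaw the parental line first, since I need its exosomes as well as its lysate. After cross-linking, that lysate should show no multimers, yet the vesicles might smear, possibly from close packing. With only the lysate as my negative control, I could wrongly call every smear aggregation.

All pellets will go into PBS, with no Tris or other amines to soak up reagent. The total protein readings won't do for normalization, because NM content may vary several times over. I'll adjust by NM immunoblot and run untreated aliquots to verify the match, with Alix as a vesicle marker.

Each tube gets 10 µL of intact exosomes and 5 µL of 0.015% glutaraldehyde made that day, which comes to 0.005%. After 15 minutes at 37°C, I'll stop it with 1 µL of 1 M Tris-HCl, pH 8. Then I'll denature in SDS sample buffer, load a 4–12% Bis-Tris gel, wet-transfer onto PVDF, and detect NM. I mustn't trim the top, where the biggest multimers will sit.

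I also want aliquots sonicated ahead of the glutaraldehyde. If their bands remain, confinement is a less likely explanation. Donor lysates get cross-linked too, at 10 µg of total protein each, though they can't stand in for what is secreted.

Apparent band mass over apparent monomer mass will give approximate subunit counts. I'll split each lane's signal into monomer, distinct oligomers, and heavier material, and see whether the proportions hold across separate preparations.

These won't be absolute sizes, given incomplete linking, possible partners, and unresolved polymers. SDD-AGE remains my check on SDS resistance. The link between small oligomers and seeding is only tentative, so I'll book particle counting before offering any explanation.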